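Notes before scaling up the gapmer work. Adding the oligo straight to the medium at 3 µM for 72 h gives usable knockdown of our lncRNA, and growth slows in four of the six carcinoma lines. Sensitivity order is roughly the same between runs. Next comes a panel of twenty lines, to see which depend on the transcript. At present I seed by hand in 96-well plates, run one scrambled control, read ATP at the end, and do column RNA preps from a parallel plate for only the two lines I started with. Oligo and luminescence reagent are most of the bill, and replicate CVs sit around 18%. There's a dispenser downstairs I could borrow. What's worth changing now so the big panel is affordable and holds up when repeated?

The main saving is moving to 384-well plates with the dispenser, but first I need to establish that the growth effect is on target. With one gapmer and one scramble, a reproducible ranking could just reflect free uptake or sequence-specific toxicity.

1. I'll test a second, nonoverlapping active gapmer and two chemistry-matched negative controls in the existing six lines. If similar knockdown gives different growth effects, the panel waits for a CRISPRi check, watching neighboring genes.

2. I need knockdown and baseline expression in every line. Direct lysis RT-qPCR can replace columns once I've compared them on my original two lines. A MALAT1 gapmer will show which lines take up oligo productively. Poor knockdown means a line is untested, and needs transfection or electroporation.

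3. Going from 100 to 40 µL cuts oligo per well by 60%. I'll try 10 to 20 µL of ATP reagent, checking linearity against a cell dilution series. Nuclear counts are cheaper if I can get an imager, and would confirm that ATP tracks cell number.

4. I'll run an untreated plate through the dispenser first, aiming for CVs below 10%. That means straining the cells, keeping them mixed, filling the outer wells with PBS and resting plates for 20 minutes before incubation. I need extra suspension for priming. Lines that behave badly can stay in half-area 96-well plates.

5. Each line needs a density that stays subconfluent, probably 250 to 1,500 cells per well. A day zero reading lets me calculate growth rate corrected responses, so fast growers don't look artificially dependent. Slow lines may need five or six days.

6. I'll use 0.3, 1, 3 and 10 µM in triplicate, with controls at matching doses, dropping the top dose if those prove toxic. Two independent runs matter more than extra wells.

Before starting, I'll secure single lots of oligo and serum, check identity and mycoplasma, and pick one sensitive and one insensitive line to include in every batch.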